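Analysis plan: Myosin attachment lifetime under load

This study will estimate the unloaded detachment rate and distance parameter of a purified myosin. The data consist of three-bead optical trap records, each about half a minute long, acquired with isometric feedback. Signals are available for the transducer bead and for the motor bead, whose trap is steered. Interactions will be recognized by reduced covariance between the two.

Because feedback was engaged, covariance may rise for under about 5 ms within an attachment. Even peak-to-peak detection can read this as release, shortening lifetimes and biasing forces toward zero. Fragments will therefore be reunited before any exclusion or measurement.

We will choose the shortest window W that resolves both states, typically 8–15 ms, and fit two Gaussians per record. Candidates must travel from the unbound peak to the bound peak and back, with boundaries placed at the minimum-overlap threshold.

Consecutive candidates will be merged only when separated by less than 2W with no return of motor-bead force to baseline. Neighboring long unbound periods will define that baseline and its tolerance.

Events still shorter than 2W will be excluded. Force will be averaged omitting the first and last 2 ms, and referenced to baseline 4 ms after final detachment, once relaxation is confirmed. We will fit k(F) = k0 exp(−Fd/kBT) using the lifetime density k exp[−k(t − 2W)].

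Since the gap limit is a working rule, we will report the merged fraction alongside unmerged and alternative-limit fits. We will review force overlays, recognizing that low loads and slow feedback can conceal real release.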